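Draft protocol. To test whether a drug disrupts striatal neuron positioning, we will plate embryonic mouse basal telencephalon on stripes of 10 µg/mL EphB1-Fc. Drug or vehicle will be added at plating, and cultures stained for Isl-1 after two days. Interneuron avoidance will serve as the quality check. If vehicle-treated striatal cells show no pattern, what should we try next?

Comments. Your quality check certifies the test using a different responder from the one you study. Passing it says little about a response with a higher threshold, which can vanish altogether. Similarly, a phage test that displays intact CRISPR immunity beautifully can score a partly active variant as dead, probably because successive infections mask weak protection.

Here avoidance will pass while striatal neurons stay uniform, leaving the drug no pattern to disrupt. You might wrongly dismiss either cue or drug. The bacterial problem calls for another assay, but yours needs more protein, because this stop response requires a heavier coating than repulsion.

1. Prepare stripes with 50 µg/mL EphB1-Fc and 80 µg/mL clustering antibody, retaining 10 µg/mL with 30 µg/mL for comparison.
2. Match Fc-only controls to each in molarity and antibody.
3. Confirm that vehicle-treated Isl-1-positive cells accumulate at the high dose while controls remain even.
4. Test the drug at that dose.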